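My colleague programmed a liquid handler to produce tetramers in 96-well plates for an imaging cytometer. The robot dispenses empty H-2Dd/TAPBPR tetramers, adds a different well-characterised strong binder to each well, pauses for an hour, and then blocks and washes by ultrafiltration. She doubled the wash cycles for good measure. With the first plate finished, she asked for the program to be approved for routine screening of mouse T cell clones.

**Review:** The pause must be lengthened before approval. Strong binders still need more than an hour to dislodge TAPBPR from H-2Dd, and extra rinses do nothing about attached chaperone. These wells will probably stain with an EC50 around 2.5 times higher than necessary, though the effect is little tested across peptides and deserves a titration.

Dispense peptide in tenfold molar excess over monomer, seal the plate and park it at 4 °C overnight. After blocking and washing, run each preparation on SDS-PAGE against a no-peptide well. Pass only those whose 45–50 kDa TAPBPR band is gone.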